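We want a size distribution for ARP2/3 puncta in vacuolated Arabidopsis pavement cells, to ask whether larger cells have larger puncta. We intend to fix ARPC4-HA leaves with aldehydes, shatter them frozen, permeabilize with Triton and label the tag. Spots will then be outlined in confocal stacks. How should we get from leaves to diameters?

Work backward from the measurement. A diameter comes from an outline, the outline comes from fluorescence above background, and that fluorescence comes from the tagged protein left after staining. If protein is lost, spots can shrink below the threshold or vanish, and no analysis can restore them.

Retention therefore comes first. Although ARP2/3 tolerates 1% Triton in microsomes, hands-on work with ARPC4-HA says to expect detergent to wash it from these cells unless they are pre-fixed with the crosslinker MBS. There is no known loss factor to correct by, so prevent the loss.

Treat shoots for 20 minutes with 400 µM freshly diluted MBS. Then fix for an hour with 200 µM MBS, 2% fresh formaldehyde and 0.5% glutaraldehyde. Do both at room temperature in PIPES-EGTA-magnesium buffer, pH 6.9, with 0.05% Triton. Wash, shatter, permeabilize in 0.1% Triton, and co-stain actin to identify opened cells.

Whether fixation reshapes the labeled organelles is unknown. Measure actin-positive cells with constant imaging and threshold settings, and report the results as apparent diameters in fixed cells.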